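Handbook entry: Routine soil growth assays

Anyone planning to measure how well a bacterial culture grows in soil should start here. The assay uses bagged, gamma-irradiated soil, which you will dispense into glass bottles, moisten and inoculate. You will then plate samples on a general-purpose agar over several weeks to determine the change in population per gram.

1. Incubate water-only bottles too, because high gamma doses may leave organisms that inflate counts.
2. Plate these on your counting agar initially, midway and finally, to cover the whole assay. Allow at least a week for late colonies.
3. If growth appears, autoclave the filled bottles shortly before inoculation, then repeat the check to confirm it worked.
4. If controls are impossible, autoclave anyway and identify representatives of each colony type, since this agar is nonselective.
5. Report totals as inoculant only when blank controls or identification exclude other organisms.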